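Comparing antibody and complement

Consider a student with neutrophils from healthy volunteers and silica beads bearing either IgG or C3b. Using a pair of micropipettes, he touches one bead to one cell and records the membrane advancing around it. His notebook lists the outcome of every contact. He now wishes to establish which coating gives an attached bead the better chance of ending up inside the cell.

Pipette delivery shows how engulfment proceeds, but it can conceal C3b's weaker performance in suspension. To rank the coatings, shake cells with beads carrying an Atto647 oligonucleotide and matched, subsaturating opsonin densities. Chill, split, and treat one half with a complementary quencher strand, which extinguishes external beads. Measure the background-subtracted mean fluorescence of all neutrophils by flow cytometry, with quenching (Q) and without (U). The fraction inside is (Q/U − r)/(1 − r), where r is the proportion of free-bead fluorescence surviving quenching. Compare this fraction within each volunteer.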